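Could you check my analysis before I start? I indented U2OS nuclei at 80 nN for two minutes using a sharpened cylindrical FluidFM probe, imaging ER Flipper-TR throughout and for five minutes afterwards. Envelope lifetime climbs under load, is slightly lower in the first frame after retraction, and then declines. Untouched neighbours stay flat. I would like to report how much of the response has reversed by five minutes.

You can treat this as ordinary recovery. Retraction becomes hard to interpret when a pyramidal tip leaves a deeply indented nucleus, because envelope and ER lifetimes can then climb beyond their loaded values, probably from renewed stress. You used a sharpened cylinder, for which a level or slightly falling signal is expected, and your first retracted frame agrees.

Extract the long lifetime from a two-exponential reconvolution, with the short component fixed within each image. Keep the envelope mask separate from the ER and the contact site, since a cylinder concentrates its load where it touches.

For every cell, let B be the baseline, H the last value during the hold and R the value at five minutes. The fraction reversed is (H − R)/(H − B). Zero means no recovery, and one means a full return. Flag cells whose H − B is close to the noise, because their ratios will be unstable.

Your flat neighbours indicate that no drift correction is needed. Plot the individual fractions and report their average with a confidence interval.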